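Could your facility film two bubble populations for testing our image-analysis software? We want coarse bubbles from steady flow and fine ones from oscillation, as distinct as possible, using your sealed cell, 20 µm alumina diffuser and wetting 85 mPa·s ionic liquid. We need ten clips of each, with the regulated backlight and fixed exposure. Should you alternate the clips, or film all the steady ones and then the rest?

Lighting drift would normally argue for alternating, but the regulated backlight and fixed exposure remove that concern. More important is that both reference sets come from one generator. When making one kind of sample alters the generator, later samples of the other kind take on some of its character.

Our diffuser is such a generator. Following oscillation, expect its steady bubbles to be roughly 25–45% smaller, probably from liquid lodged in the pores. Their distribution tends to resemble a blend of both populations, so you might blame your software for failing to separate sets that really overlap.

We recommend your second option. We will start with a clean, dry diffuser, keep the cell isolated while tuning, and film all ten steady clips before any oscillation. Please approve those clips before we switch, because the change lasts half an hour or possibly until drying, and a retake could mean draining, cleaning and drying the cell.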